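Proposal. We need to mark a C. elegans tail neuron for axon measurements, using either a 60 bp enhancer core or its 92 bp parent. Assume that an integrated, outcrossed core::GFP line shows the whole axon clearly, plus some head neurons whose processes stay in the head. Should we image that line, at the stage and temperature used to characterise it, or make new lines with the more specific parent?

Review. Stray fluorescence could confuse tracing, but here it lies far from the tail neuron's cell body, and the axon is clearly visible.

A trimmed element with an altered pattern does invite caution, because its activity may not carry over to other surroundings. A core that works with its flanks deleted can even be silent with them substituted, for reasons unknown. To be caught by that, however, you must change the adjoining sequence, or infer that the full enhancer can do without its ends.

You propose neither. The core stays in the very insertion whose expression is known, with identical spacing and junctions. Use the existing line, and go straight to the axon measurements.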